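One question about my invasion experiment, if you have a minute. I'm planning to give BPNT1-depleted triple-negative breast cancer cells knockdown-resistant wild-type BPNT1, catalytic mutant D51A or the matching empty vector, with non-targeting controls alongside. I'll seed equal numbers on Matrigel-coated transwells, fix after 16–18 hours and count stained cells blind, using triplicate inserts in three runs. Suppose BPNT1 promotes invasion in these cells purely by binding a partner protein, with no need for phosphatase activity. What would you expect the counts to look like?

I'm picturing one of your depleted cells as it is detached, settles on Matrigel and spends the night pushing towards the pores. It has little endogenous BPNT1 throughout, but a rescued cell keeps making the replacement, so the partner should stay bound through the transfer and the assay. If that cell carries D51A, it has little phosphatase activity and may accumulate the substrate PAP. Could that make it too sick to move? It would need to lose substantial fitness, but knockdown leaves some enzyme behind, and your premise makes catalysis dispensable for invasion. The 16–18 hour window also leaves little room for modest growth differences to distort counts.

Next I wonder whether the cell holds as much D51A as it would wild-type protein. An unstable mutant could fail to rescue and falsely implicate catalysis. However, this substitution removes a metal-coordinating side chain in the active site, a change that usually preserves the fold. Its level would have to drop below what the partner needs, and rescue constructs commonly express at or above endogenous levels. I wouldn't expect that to change the outcome, and a blot alongside the assay would confirm it.

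So I'd expect high counts for the non-targeting controls, clearly lower counts for knockdown plus empty vector, and restoration to roughly control levels with both wild-type BPNT1 and D51A. The two rescues should look about the same, because either protein gives the cell the binding surface it needs.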